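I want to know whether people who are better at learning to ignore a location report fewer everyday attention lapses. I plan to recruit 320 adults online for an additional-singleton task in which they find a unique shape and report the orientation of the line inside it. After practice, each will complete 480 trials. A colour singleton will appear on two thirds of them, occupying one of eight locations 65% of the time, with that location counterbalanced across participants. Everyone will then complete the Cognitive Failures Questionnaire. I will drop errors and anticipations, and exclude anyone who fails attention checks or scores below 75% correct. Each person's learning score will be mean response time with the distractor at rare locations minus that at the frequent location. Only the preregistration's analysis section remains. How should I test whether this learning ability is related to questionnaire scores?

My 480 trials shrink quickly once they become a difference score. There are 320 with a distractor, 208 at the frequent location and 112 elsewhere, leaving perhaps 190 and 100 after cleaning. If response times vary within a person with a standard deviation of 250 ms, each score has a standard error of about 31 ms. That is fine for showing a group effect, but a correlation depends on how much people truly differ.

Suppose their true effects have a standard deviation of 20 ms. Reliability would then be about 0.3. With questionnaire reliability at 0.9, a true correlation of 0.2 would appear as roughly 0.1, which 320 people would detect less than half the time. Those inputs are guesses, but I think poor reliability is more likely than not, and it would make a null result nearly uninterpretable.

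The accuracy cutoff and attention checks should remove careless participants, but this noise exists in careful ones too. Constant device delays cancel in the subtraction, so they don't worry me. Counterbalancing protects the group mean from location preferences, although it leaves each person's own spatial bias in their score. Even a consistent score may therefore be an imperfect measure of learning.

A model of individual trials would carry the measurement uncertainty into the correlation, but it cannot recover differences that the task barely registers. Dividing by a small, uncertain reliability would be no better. Suppose, though, that I do find an association. Would it be about learning? Imagine two people who each learn to cancel a third of the distractor's cost. If that cost is 120 ms for one and 45 ms for the other, their scores will be 40 and 15 ms. I would call the more distractible person the better learner, and distractibility is part of what my questionnaire asks about.

I therefore need each person's capture, which I can get by subtracting their mean on the 160 distractor-absent trials from their rare-location mean. Since both scores contain that rare-location mean, I will estimate them in one hierarchical model of all three conditions and the questionnaire, so that shared noise does not distort the adjustment. My preregistered test will be the partial correlation of suppression with lapses given capture, reported beside the raw correlation, with intervals. If only the raw association holds, I will not credit it to learning. I will also report split-half reliability, and call a null uninformative if that is very low.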